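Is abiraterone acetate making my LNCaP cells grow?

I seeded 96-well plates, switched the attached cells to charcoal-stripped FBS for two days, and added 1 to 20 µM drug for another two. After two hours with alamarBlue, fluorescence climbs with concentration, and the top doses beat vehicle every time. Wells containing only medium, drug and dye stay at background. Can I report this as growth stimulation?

Your signal arises when living cells convert resazurin into fluorescent resorufin, so it depends both on how many cells are present and on how much each converts. Abiraterone acetate appears to increase conversion per cell in hormone-starved prostate monolayers, as does enzalutamide. With your schedule, I would expect readings above vehicle, particularly at 10 and 20 µM, alongside unchanged or slightly lower DNA and ATP.

Your background wells show only that the drug does not reduce the dye unaided. They cannot show what it does to cells, and neither can a standard curve of untreated cells.

Run parallel wells for DNA and ATP at all concentrations. After blank subtraction, express everything as a fraction of the stripped-serum vehicle, then divide the fluorescence fraction by the DNA fraction. If that ratio stays above one in independent experiments, report "increased reducing activity per unit DNA." Write "growth" only if DNA or direct counts also rise.

The evidence comes from a single laboratory, and the enzymes responsible are unidentified, so leave the mechanism open.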